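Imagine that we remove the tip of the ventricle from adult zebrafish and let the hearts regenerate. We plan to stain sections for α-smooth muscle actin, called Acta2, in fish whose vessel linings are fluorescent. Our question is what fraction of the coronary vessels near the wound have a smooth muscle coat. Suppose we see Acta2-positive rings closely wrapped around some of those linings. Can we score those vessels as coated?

Yes, we can. Acta2 misleads in these hearts when you ask it about fibroblasts, because after the adult zebrafish ventricle is cut, those cells respond without detectably turning it on. But look at what we are counting. Our question concerns vessel walls, and Acta2 is a good marker of zebrafish vascular smooth muscle. So find each vessel by its lining, note whether it has a positive ring, and divide coated vessels by all vessels in the region. Calculate one fraction per heart, and report it as smooth muscle coverage.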